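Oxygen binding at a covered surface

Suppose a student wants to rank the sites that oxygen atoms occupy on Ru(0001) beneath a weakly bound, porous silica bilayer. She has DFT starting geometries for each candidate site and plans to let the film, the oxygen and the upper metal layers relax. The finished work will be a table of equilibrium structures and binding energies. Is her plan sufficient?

The film's sideways freedom needs special attention when barriers are wanted. For water formation under this bilayer, pinning the film laterally can raise a barrier by roughly 0.7 eV. Kinetic work therefore normally carries both relaxed and pinned results, including reactant entry, through to the predicted rate.

This student's table contains only equilibrium reference structures. Each is an energy minimum, and no transition state or passage through a pore enters the ranking. Ordinary relaxation is the right treatment. She should optimize each structure as planned and rank the sites by energy.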